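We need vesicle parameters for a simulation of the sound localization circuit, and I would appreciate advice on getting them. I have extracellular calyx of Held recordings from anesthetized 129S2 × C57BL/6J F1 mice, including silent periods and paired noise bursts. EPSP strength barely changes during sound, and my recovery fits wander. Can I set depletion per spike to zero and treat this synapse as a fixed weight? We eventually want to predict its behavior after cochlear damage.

Your recordings come from a hybrid whose principal neurons fire unusually fast in silence, around twice the C57BL/6J rate. Their baseline is probably already depressed, so flat responses cannot justify zero depletion. A fixed weight could fail badly when cochlear damage changes resting activity.

Put that activity into the fit: evoked/baseline strength ≈ (1 + fτS) / (1 + fτE). Here S and E are each cell's spontaneous and evoked rates, f is depletion per spike, and τ is the recovery time constant. Use maximum EPSP slope, comparing the burst's final 50 ms with the preceding silence. This constrains only the product fτ.

Separating the two requires visible recovery. Record from C57BL/6J mice at 30–60 days under ketamine-xylazine, favoring cells below 20 Hz. Present 400 ms bursts at 80 dB SPL, with gaps of 40–1280 ms in 4 s sweeps. Expect τ around 200 ms.

Tonic depression is an inference from limited evidence, so test whether these parameters predict your hybrids' responses at their measured rates before simulating damage.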